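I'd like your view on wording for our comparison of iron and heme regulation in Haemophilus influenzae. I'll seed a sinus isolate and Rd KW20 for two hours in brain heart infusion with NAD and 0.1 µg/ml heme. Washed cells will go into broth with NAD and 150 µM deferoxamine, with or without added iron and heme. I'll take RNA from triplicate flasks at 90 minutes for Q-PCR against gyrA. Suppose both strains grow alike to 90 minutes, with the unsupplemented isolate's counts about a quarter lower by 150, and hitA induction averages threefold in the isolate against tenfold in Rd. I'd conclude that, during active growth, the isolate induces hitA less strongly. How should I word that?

Matching growth to 90 minutes does not establish that both strains are healthy when you harvest them. Viable counts lag behind physiological damage, and the isolate's subsequent fall means something has gone wrong by then or soon afterwards. Why should it decline in this broth? H. influenzae needs an outside source of heme or its immediate precursor, and a seed level adequate for Rd may leave another strain with too little in reserve. You could be comparing a regulated response with the onset of failure.

A loss of a quarter sounds too small to spoil an earlier sample, and only experimental results, so far limited, suggest otherwise. Sensitive isolates tend to yield erratic RNA even at their peak count. The onset and extent are poorly defined, so the revealing check is agreement in total RNA and target yields among replicate cultures.

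Do not report weaker induction from this design, because the isolate's 90-minute measurement may be unreliable. Repeat with roughly 2 µg/ml heme in both seed cultures, an empirical starting dose. Make the comparison when counts hold through 150 minutes and replicate RNA agrees.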